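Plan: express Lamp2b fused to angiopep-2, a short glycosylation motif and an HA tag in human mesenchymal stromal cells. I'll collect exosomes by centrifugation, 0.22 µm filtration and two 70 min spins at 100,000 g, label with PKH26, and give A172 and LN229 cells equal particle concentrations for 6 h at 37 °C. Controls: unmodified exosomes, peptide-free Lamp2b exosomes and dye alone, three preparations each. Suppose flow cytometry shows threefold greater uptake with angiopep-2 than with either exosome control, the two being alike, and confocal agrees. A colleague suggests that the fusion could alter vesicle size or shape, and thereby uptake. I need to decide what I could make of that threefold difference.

Let's write fluorescence per cell as particles taken up times dye per particle, and ask what else differs between our preparations. Size could affect both terms. If dye scales with membrane area, we would need vesicles about 1.7 times wider to get threefold brightness. Size or shape could also alter endocytosis, but we would again need a substantial change. Lamp2b overexpression alone leaves uptake unchanged, and a short added peptide is unlikely to remodel vesicles that much. We can check size distributions when we count particles.

Next, does the labelling error really cancel? PKH26 forms aggregates that cells take up, and dye alone is an imperfect mimic of labelling with vesicles present. Still, similar aggregate contamination across groups would shrink our ratio. To create it, we would need roughly threefold brighter material specifically in the angiopep-2 samples across three preparations, while both controls agree. That is unlikely, and measuring fluorescence per particle would expose it. Confocal supports internalisation, although it relies on the same dye.

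We can reasonably conclude that the angiopep-2 construct increases exosome uptake about threefold in these cells at six hours. A size or shape artefact is unlikely. To attribute the gain specifically to LRP1, we would add receptor knockdown or free-peptide competition.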